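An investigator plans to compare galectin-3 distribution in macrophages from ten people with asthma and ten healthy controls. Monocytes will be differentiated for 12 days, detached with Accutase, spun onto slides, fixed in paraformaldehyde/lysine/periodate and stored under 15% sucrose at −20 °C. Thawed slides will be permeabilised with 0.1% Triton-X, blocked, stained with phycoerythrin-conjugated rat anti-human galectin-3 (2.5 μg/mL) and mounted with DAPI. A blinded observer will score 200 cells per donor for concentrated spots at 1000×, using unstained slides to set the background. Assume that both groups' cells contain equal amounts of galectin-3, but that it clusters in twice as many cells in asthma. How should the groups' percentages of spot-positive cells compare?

Galectin-3 is soluble, so the first question is whether it stays in place. Accutase may remove some surface protein, but it cannot reach intracellular clusters. Fixation then cross-links the protein before freezing and Triton can release it, and sucrose, unlike lactose, does not compete appreciably for its binding site. Some diffuse protein may wash out, but erasing the difference would require losing the clusters themselves, which is unlikely.

Next, the antibody could make spots through aggregation or Fc receptor binding, which unstained slides would not reveal. Shared false positives would compress the ratio. For illustration, true rates of 20% and 40% become 28% and 46% if a tenth of negative cells are miscalled. With blocking and this modest antibody concentration, I would expect less than that, and a phycoerythrin isotype control would help check it.

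Finally, phycoerythrin bleaches quickly at 1000×. Prolonged viewing could hide faint spots, but focusing on DAPI and scoring fresh fields promptly should keep losses small and similar between groups.

You should see roughly twice the percentage of spot-positive cells in asthma, with any background pulling the ratio slightly below two. Equal total galectin-3 does not prevent this, because you are scoring its distribution.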